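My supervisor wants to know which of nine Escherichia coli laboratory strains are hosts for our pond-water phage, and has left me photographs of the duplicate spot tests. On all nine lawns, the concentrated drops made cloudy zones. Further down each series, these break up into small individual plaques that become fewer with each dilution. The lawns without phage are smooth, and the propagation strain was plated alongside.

Cloudiness would leave host status open if the zones vanished on dilution without yielding plaques, and I would then check for a titre rise in liquid culture. These photographs show individual plaques on every strain, so the phage has already completed repeated infection cycles in each. A broth test is unnecessary. I will list all nine as hosts, convert the plaque counts into titres, and divide each by the titre on the propagation strain to give its efficiency of plating.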